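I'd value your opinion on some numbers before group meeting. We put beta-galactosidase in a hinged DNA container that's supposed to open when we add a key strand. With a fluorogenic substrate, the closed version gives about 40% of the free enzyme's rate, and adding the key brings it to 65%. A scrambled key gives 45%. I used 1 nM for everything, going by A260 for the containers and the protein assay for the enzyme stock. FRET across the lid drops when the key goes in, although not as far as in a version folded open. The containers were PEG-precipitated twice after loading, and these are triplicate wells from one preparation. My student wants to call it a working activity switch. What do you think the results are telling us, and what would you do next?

I think you have a promising key-dependent effect, but it is too early to call it a switch. The fair comparison is key against scrambled, about 1.4-fold, from one preparation. FRET suggests only partial opening. The percentages of free enzyme mean little, because 1 nM container need not hold 1 nM enzyme.

The high closed signal could come from substrate passing through the DNA walls, enzyme outside the containers, or lids that never shut. I suspect the first, since small molecules cross origami readily, though PEG can also bring down free beta-galactosidase.

I would do the following next:

1. Take containers without attachment strands through the same loading and cleanup. Activity there means carryover, so switch to gel or gradient purification.

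2. Assay a loaded, folded-open version and measure its occupancy alongside the closed one. If their rates per enzyme are similar, better opening will gain you little.

3. Add key and scrambled strands to free enzyme and to a container the key cannot unlock, to exclude direct effects.

4. Titrate the key, following FRET and activity together, then repeat with three independent preparations.

If the walls leak, try a bulky, polymer-linked substrate. For group meeting, I would say "a preliminary 1.4-fold, key-dependent increase in activity."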